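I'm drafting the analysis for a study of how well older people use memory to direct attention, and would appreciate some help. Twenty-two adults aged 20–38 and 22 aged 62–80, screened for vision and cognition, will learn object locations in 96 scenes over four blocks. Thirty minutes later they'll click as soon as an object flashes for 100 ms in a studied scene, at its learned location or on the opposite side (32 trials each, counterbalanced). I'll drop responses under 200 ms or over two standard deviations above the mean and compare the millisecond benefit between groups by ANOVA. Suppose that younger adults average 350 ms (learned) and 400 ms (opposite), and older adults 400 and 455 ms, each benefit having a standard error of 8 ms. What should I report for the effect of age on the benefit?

Let's put the benefits on the board: 50 ms for younger adults and 55 ms for older adults. The difference is 5 ms, with a standard error of 8 × √2, about 11.3 ms.

Could general slowing conceal a smaller proportional benefit? Older adults are about 14% slower, so pure scaling would turn 50 ms into 57 ms, only 2 ms from what we observe. Relative to opposite-side responses, the benefits are 12.5% and 12.1%. That gap is tiny beside our uncertainty, so a log analysis should agree.

We should also consider trimming, since a pooled cutoff would preferentially remove older adults' opposite-side responses. Applying it within each participant and condition should leave only a few milliseconds of bias at most.

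We can report that both groups showed a clear memory benefit, with no evidence that it differed by age: the age-by-location interaction is F(1, 42) ≈ 0.20, p ≈ 0.66, and the older-minus-younger difference is 5 ms (95% CI about −18 to 28 ms). We can add that the proportional benefits were nearly identical. This is consistent with preserved memory-guided attention, although the interval allows moderate differences, so we shouldn't claim equivalence.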